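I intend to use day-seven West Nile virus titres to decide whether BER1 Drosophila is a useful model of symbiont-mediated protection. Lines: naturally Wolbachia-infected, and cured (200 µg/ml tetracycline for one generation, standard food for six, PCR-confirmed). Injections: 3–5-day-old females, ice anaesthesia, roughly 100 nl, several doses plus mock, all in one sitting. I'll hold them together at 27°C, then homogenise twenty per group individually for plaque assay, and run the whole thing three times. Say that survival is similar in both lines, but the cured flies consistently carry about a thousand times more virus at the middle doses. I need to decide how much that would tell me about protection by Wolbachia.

My first question is whether tetracycline, independently of removing Wolbachia, could have made the cured flies susceptible. It can impair mitochondria and disturb gut bacteria, but six generations on standard food leave ample time for direct drug effects to fade. Gut flora might still differ, although injection bypasses the gut, and some genetic drift is possible. Any such remnant would have to raise titres a thousandfold to explain this result. I find that unlikely, whereas strong suppression of RNA viruses is a well-established property of Wolbachia in Drosophila.

Does similar survival weaken the case? West Nile virus generally causes little mortality in these flies, so there may be few deaths to prevent. Similar survival also makes it unlikely that selective loss of heavily infected flies created the gap. Nor am I troubled that the difference is clearest at middle doses, since low doses may infect few flies and high doses may partly overcome resistance.

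I would take this as strong evidence that Wolbachia protects BER1 by limiting infectious virus, by about three logs on day seven at those doses. That makes it a useful model of symbiont-mediated resistance, with titre at the middle doses as the readout, although it demonstrates no survival benefit.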